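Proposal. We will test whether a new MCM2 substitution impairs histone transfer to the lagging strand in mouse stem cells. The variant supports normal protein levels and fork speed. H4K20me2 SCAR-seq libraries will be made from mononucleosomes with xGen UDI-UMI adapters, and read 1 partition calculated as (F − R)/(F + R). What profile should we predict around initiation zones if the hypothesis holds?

Review. A general replication slowdown would be the standard objection, but normal fork speed disposes of it.

I am more concerned that support and refutation differ here only by a sign. In such a test, a mistaken recording convention gives the opposite verdict with undiminished confidence.

Your hypothesis implies leading bias, conventionally negative to the left and positive to the right. However, a methods note reports, without explaining why, that your adapters read out the complement of the nascent strand. Expect your formula to give positive on the left and negative on the right, prompting you to reject a correct idea.

Please specify (R − F)/(R + F), state that the correction is applied exactly once, and predict the conventional leading profile for that score. Also budget for the established MCM2-2A mutant, with identical antibody, adapters and analysis. It should show that same profile strongly, and if it comes out mirrored, your sign needs reversing.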